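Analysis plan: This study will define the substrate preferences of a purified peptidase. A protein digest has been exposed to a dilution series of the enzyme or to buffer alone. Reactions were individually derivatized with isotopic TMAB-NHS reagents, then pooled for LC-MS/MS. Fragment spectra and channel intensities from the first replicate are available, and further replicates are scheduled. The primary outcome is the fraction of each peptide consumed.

**Identification.** Searches will specify N-terminal and Lys TMAB, allow nontryptic C-termini, and include variable Met oxidation, Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da). We will verify tag numbers, charges and b/y fragments.

**Primary exclusion.** No peptide containing Cys, Tyr or His will enter the cleavage analysis, even if detected only in unmodified form. Reagent impurities can modify these residues unequally across channels, depleting the normal peak, so an unfiltered comparison could invent or mask cleavage. We accept losing around half the library.

**Scoring.** Consumption will equal 1 − enzyme intensity / buffer intensity. Good substrates must reach 60% at the highest dose and weak substrates 20–60%, both with consistent dose dependence. Accumulating products will be tabulated separately.

**Controls.** Tags will rotate between replicates. Because the effect in our batches is unknown, identical untreated aliquots will receive each tag, and we will compare scatter in excluded and retained peptides. The exclusion stands unless channels match and side products are negligible.

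**Reporting.** Preferences involving the three residues will be described as untested.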